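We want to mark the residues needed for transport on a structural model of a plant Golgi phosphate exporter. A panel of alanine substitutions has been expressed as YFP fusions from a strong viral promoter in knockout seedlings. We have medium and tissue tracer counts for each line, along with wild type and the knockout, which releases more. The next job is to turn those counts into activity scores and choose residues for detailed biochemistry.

The scores depend on what produces the counts. Define fractional efflux as E = medium counts / (medium counts + tissue counts), and write approximately

E = B + S + P.

B is wild-type release. S is extra secretion of phosphate left in the Golgi. P is extra release caused by surplus transporter, probably through a faint plasma membrane pool.

An inactive variant gives B + S. An active, overexpressed variant removes S but may give B + P. Since P can match or exceed S, a harmless substitution can score as badly as one that destroys transport. Growth rescue and mainly Golgi fluorescence do not establish that P is zero.

To isolate S, remove the surplus. Make at least two native-promoter lines per variant, including the unmutated fusion, and verify near-normal transcripts. Then calculate

rescue = (E of knockout − E of variant) / (E of knockout − E of wild type).

Shortlist residues whose variants score near zero despite accumulating in the Golgi. The expression level at which P appears is unknown, so the existing counts cannot be corrected by dividing by brightness.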